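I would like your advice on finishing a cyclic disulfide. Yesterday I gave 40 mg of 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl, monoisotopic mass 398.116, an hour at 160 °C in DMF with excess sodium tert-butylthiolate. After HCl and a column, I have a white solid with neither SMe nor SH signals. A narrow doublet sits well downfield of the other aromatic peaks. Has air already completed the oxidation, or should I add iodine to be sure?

Hold the iodine until you know how many sulfurs remain. Your conditions can remove one and give 2,8-diphenyldibenzothiophene, which also lacks SMe and SH signals. That downfield doublet suggests its deshielded bay protons.

Request an accurate mass with soft ionization. The calculated neutral values are 336.097 for the dibenzothiophene, 368.069 for the disulfide and 370.085 for the dithiol. I expect the first, although precedent is thin. Add sulfur analysis if fragmentation seems possible. If only one sulfur remains, iodine cannot help, so try less heat or time and check the mass again.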